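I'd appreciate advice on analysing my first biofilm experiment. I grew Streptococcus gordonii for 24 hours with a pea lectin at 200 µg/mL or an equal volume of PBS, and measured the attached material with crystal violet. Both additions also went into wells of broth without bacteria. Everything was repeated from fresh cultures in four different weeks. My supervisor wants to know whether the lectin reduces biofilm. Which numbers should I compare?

Compare lectin cultures directly with PBS cultures, using sterile broth plus PBS as the blank for both. Keep the lectin-only wells as an interference control with its own place in the figure.

Those wells look like the ideal blank for the treated cultures, but a lectin can produce more stain alone than the entire treated culture does. Subtracting them would then give negative biofilm even if the lectin did nothing. It is not known how widespread this is, so graph your four groups before any correction.

For each week, average the replicate wells and calculate D = lectin culture − PBS culture, and I = sterile lectin − sterile PBS. Test D across the four weeks, having checked that PBS cultures stain clearly above sterile PBS wells.

A clearly negative D supports a reduction, as extra retained dye cannot lower a reading. If D is close to zero, write that staining did not detectably change, and state I. A large I could still conceal a reduction, which you can check by examining the attached cells under a microscope.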